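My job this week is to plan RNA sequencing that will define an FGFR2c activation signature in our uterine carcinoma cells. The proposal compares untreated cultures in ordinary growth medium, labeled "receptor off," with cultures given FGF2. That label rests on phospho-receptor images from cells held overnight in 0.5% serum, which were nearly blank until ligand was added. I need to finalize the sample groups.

My "off" group might already be on. Starvation can deplete the cells' FGF2 yet leave them responsive to ours, so those images cannot establish the baseline in growth medium.

Before booking sequencing, I will measure receptor phosphorylation in 10% serum, with and without an FGFR inhibitor, run starved wells beside it, and stain both for endogenous FGF2. I need that check because reports conflict, and some other cell types keep FGF loops running without serum. If growing cells show FGF2 and high, inhibitor-sensitive signal, my "off" group will need the inhibitor.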